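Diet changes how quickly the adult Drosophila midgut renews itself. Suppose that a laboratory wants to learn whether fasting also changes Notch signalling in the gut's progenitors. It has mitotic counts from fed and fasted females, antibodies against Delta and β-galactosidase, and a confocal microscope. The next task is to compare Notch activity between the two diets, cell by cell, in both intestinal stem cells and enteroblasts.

The customary reporter is Su(H)GBE-lacZ, also called NRE-lacZ, but it misses the low baseline Notch activity of stem cells. Enteroblasts stain well while stem cells stay at background, and longer exposures are unlikely to help. Fed and fasted stem cells could look identical simply because both measurements are noise.

Use E(spl)mβ-lacZ, which is strong in enteroblasts and generally detectable, at a much lower level, in stem cells. Request it if necessary, or validate an mα or m3 readout. Avoid m8, which also oscillates independently of Notch.

1. For each diet, prepare reporter flies, reporter-free flies, and reporter flies carrying Notch RNAi under esg-Gal4 with temperature-sensitive Gal80. Include esg-driven GFP and match reporter dosage.
2. Raise all groups at 18°C, then move adults to 29°C for up to a week, so that knockdown spares development.
3. Stain for Delta, β-galactosidase and DNA. Score small Delta-positive cells as stem cells and their Delta-negative, GFP-positive neighbours as enteroblasts. Both express the reporter, so it cannot assign identity.
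4. Find settings that separate stem cells from reporter-free background. If enteroblasts saturate, add a lower, cross-calibrated exposure.
5. Measure inside eroded three-dimensional masks to limit spillover. Corrected intensity equals the cell's mean minus the median of matching reporter-free cells.
6. Plot continuous values beside the controls, since an enteroblast threshold would discard the stem cells.
7. Confirm that Notch RNAi brings stem cells close to background. Knockdown also removes bright enteroblasts, so check that normal stem cells without a bright neighbour carry signal.

The evidence for this reporter is qualitative, and these quantification steps need validation on your own images. Twice the intensity need not mean twice the activity. Because β-galactosidase is stable, it records accumulated transcription and may conceal a decline during a brief fast.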